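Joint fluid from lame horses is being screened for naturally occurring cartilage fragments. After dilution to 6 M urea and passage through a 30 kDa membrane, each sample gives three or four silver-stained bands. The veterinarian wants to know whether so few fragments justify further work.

Band intensity reflects abundance multiplied by recovery, so few bands imply few fragments only if recovery is adequate. Urea alone recovers wound fluid peptides poorly, and joint fluid may behave similarly, although that needs checking. Mass spectrometry would inherit the same loss.

Hold abundance constant by splitting one sample three ways. Incubate for 30 minutes in 6 M urea alone, with 0.05% RapiGest, or with 0.1% trifluoroacetic acid, and then filter. Any enrichment of the pattern shows that extraction was limiting. Judge the project using whichever buffer identifies the most unique peptides.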